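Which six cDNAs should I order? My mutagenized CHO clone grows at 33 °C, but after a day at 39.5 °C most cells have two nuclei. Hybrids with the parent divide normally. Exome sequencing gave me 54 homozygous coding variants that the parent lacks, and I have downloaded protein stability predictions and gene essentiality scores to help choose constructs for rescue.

Best answer: A gene can be completely lost in a clone like yours if cells need it only when hot. Keep stops, frameshifts and canonical splice variants alongside missense changes. Stability filters miss such nulls, and essentiality scores usually reflect 37 °C, so never penalize a gene for being dispensable there. Instead, stain DNA, tubulin and actin to check whether cytokinesis fails, then rank all 54 variants by their genes' involvement in that or neighboring processes. Order the six best matches, covering both possible nulls and potentially heat-labile essential proteins.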